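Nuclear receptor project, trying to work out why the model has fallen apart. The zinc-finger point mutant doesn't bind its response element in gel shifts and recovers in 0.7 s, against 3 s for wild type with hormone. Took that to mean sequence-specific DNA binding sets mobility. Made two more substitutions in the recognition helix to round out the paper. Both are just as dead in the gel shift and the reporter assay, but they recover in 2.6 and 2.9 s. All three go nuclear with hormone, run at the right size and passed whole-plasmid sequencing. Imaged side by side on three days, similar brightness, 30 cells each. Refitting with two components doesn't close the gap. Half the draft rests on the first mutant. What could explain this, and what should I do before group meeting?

My best bet is that sequence-specific binding contributes little to your recovery time, and the first mutant has lost something extra. Response elements hold only a small share of an overexpressed receptor, so losing them can barely register in FRAP.

Check where that first substitution sits. If it hits a zinc-coordinating cysteine or the core, it probably unfolds the domain, removing nonspecific DNA binding that the helix mutants retain. Losing a backbone contact could do likewise. Next likeliest is lost dimerisation or tethering to other chromatin proteins, especially if it is near the D-box. Losing a slow-moving partner can speed recovery by itself, and your checks so far wouldn't reveal it. Less likely, given the dead reporter, the helix mutants still bind specific sites in chromatin.

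The quickest test is to titrate all four proteins against scrambled DNA in gel shifts without poly(dI-dC), which masks nonspecific binding. Use purified domains if possible. If only the first mutant fails, you have a good explanation. Otherwise, try partner co-IPs and ChIP-qPCR at known targets. In the co-IPs, compare endogenous partner per recovered receptor across all four, looking for a loss unique to the fast mutant. Longer term, compare a DNA-binding domain deletion, a backbone-contact mutant and a D-box mutant by FRAP.

Before group meeting, map the three residues onto a DNA-bound structure and plot all four recoveries by day. Present the result as mobility being separable from response-element recognition, and pause that half of the draft. The measurement stands, but its interpretation needs rewriting.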